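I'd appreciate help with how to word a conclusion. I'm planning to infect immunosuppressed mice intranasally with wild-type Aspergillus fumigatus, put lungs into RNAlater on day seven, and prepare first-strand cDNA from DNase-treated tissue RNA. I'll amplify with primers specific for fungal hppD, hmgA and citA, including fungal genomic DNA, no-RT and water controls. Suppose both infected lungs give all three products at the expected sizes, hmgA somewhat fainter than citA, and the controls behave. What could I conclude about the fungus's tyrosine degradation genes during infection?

A false conclusion with clean controls would require bands from something other than transcripts made by the fungus in the lung. The no-RT reactions address genomic DNA and the water reactions address reagent contamination, but neither tests mouse cDNA, which will greatly outnumber fungal cDNA. Mice have their own genes for these enzymes, so cross-amplification deserves consideration. However, the fungal and mouse nucleotide sequences are widely diverged, and both primers of a fungus-specific pair would have to misprime at just the right spacing. For that to happen with both hppD and hmgA is very unlikely. Uninfected lung cDNA or sequencing of the products would provide simple confirmation.

One step earlier, the transcripts might come from residual inoculum, since conidia store RNA. After seven days in immunosuppressed mice with established infection, though, growing hyphae should dominate the fungal material, making leftover conidia an improbable explanation.

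The bands therefore support expression, with citA confirming that fungal RNA was recovered. The fainter hmgA band says little about relative abundance, because endpoint intensity also depends on primer efficiency, product length and saturation. Suitable wording would be: "Transcripts of the tyrosine degradation genes hppD and hmgA were detected by RT-PCR in the lungs of both immunosuppressed mice seven days after infection, indicating that A. fumigatus transcribes these genes during pulmonary infection in this model." Claims of upregulation, active tyrosine breakdown, pyomelanin formation or a role in virulence would need separate evidence.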